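An assay reagent can interact with the very difference under study, so giving it to all groups does not cancel its influence.

Secretion research offers one example. Labelling antibody holds von Willebrand factor at the surface of endothelial cells. Together with actin disruption, this makes granules fuse into one another, probably by delaying membrane recovery. An effect requiring both treatments is then blamed on actin alone.

The opposite error occurs with the yeast prion Sup35. A mutation enlarges its aggregates, but the enlargement vanishes when a tagged piece of the protein is added for tracking. That piece may draw in helpers that split aggregates. Thus a reagent can either create a contrast or remove one.

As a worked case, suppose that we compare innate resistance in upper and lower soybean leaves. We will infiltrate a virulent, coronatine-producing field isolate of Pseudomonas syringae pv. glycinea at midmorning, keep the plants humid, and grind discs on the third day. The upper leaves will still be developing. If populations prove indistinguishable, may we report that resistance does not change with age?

The isolate is our reagent, and it acts on the host while we measure. Leaf age corresponds to the drug or mutation. Because the bacterium may override a defense that only one age deploys strongly, the yeast outcome is the concern: we could report a false negative.

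Arabidopsis supplies the precedent. Wild-type DC3000 can multiply equally in young and mature leaves, whereas its coronatine-deficient mutant reaches higher numbers in young ones, probably because salicylic acid defenses are no longer suppressed. Laboratories differ on this, and soybean may behave otherwise.

Antibody can be withheld until after fixation, but a growth assay needs live bacteria throughout. Obtain an existing coronatine-deficient strain with its own parent, infiltrate both at matched doses, and confirm day-zero counts. Test for an age × strain interaction across three experiments. Until then, report only that the field isolate grew equally.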